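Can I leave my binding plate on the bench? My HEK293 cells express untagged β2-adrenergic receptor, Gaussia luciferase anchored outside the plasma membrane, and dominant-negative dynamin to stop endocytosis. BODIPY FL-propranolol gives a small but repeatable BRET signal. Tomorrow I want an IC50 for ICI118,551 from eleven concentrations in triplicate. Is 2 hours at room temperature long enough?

Put the plate on ice for those 2 hours. Your signal depends on surface receptor number as well as occupancy, and the dynamin mutant does not stop receptors from arriving. At room temperature, low ICI118,551 concentrations push BRET above the tracer-only level, making a sigmoid fit unreliable. The inverse agonist may bring extra receptor to the surface, although that explanation is untested. Ice restores a normal competition curve. Read promptly after adding substrate, and check for a rise before fitting. Never delete high points or hide them by fixing the top plateau.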